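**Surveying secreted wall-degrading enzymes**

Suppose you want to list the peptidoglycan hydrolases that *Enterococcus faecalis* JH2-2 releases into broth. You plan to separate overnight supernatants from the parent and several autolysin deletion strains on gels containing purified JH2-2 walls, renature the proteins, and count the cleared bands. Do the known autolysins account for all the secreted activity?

Parental walls give an incomplete list. They miss the JH2-2 hydrolase AtlE, which forms a band on autoclaved cells of the poorly cross-linked Δ*ponA* Δ*pbpF* Δ*pbpZ* mutant after 72 hours of renaturation. Whether this reflects the looser wall or the preparation and renaturation is unsettled.

Autoclave both mutant and parental cells, preferably in the JH2-2 background, then strip half of each with 1 M HCl and wash. In suspension, stripping helps some enzymes but abolishes digestion by AtlE, so keep both versions. Run your supernatants on all four substrates and renature for 72 hours before counting.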